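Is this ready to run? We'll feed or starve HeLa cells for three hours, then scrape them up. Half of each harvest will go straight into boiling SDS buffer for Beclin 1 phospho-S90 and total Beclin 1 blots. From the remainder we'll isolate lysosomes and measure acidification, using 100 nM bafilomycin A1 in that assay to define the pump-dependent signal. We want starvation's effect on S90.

Phosphate loss during handling is the usual fear, but immediate boiling in SDS inactivates the phosphatases.

An inhibitor used as a measuring aid alongside a signalling readout does catch my eye, because living cells respond to such aids and their baseline moves. Fed cells kept in 100 nM bafilomycin for three hours gain S90 phosphorylation, probably through reactive oxygen species, which can make starvation's effect look too small.

That requires the drug to reach working cells before the blot sample is taken. Yours touches only isolated lysosomes, in another tube, after the Beclin 1 has been denatured. Your fed sample is therefore a true drug-free reference, just what starvation signalling should be judged against. Go ahead as written, normalise phospho-S90 to total Beclin 1, and divide starved by fed.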